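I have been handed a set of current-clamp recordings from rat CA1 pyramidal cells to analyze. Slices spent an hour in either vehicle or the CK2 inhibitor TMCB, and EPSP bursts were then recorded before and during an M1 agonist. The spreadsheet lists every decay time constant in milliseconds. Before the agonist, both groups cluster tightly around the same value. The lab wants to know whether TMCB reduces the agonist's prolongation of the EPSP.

My instinct is to express each cell's response relative to its own baseline. What would make that unsafe? CK2 inhibitors, especially TBB, can slow EPSP decay by themselves, even when SK channels are blocked. An agonist then has little room to prolong the EPSP, so it looks blocked while still inhibiting SK current. Percentages would hide the shifted starting point, and I would need to measure apamin-sensitive current directly.

But I have the raw starting values, and after the full incubation the treated cells match vehicle. There is no shift for normalization to conceal, so the ordinary analysis will do.

I will calculate 100 × (τ_agonist/τ_baseline − 1) for each cell and report the difference between groups with a confidence interval. A clearly smaller increase in TMCB will mean that it reduces the prolongation, which would be supporting evidence for CK2 involvement.

Labs disagree about how these inhibitors behave, so anyone repeating this should look at their own baselines. I will plot ours beside the percentages and get on with the comparison.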